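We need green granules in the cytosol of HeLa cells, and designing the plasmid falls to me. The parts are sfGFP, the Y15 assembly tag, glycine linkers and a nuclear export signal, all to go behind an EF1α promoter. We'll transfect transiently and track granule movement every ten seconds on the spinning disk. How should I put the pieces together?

With two short add-ons and one folded protein, my instinct is to give each add-on an end. But that would assign positions by tidiness, and a small peptide's function can depend on whether anything lies beyond it.

If the export signal took the front, Y15 would land against the stop codon. On sfGFP it assembles weakly there, although no one can yet say why. I could end up with a hazy cytosol and blame nuclear export for preventing granules.

I'll therefore give Y15 the N-terminus: start, Y15, short glycine linker, sfGFP, export signal, stop. If it ever has to follow sfGFP, the protein will finish with linker, Y15, HA. I won't rely on the export signal as a substitute tail, since the limited evidence covers only HA.

I'll also resist making the fluorophore strictly monomeric. Its weak self-association probably helps turn clusters into trackable spots, and a monomer can assemble while appearing diffuse. Before recording movies, I'll check the N-terminal fusion for cytosolic puncta and for anisotropy well below that of untagged sfGFP.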